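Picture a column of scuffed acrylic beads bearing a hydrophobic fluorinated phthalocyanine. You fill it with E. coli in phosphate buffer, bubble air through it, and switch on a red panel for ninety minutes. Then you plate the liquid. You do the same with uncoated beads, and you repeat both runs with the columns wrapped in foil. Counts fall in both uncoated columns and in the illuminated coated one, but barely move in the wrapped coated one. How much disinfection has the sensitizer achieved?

Counts like these arise because a cell disappears from your sample either by dying or by sticking to something. The uncoated beads remove cells with or without light, which suggests adhesion. Coating replaces that surface, and a fluorinated layer can almost end the loss, despite our instinct that hydrophobic means sticky.

Subtract the uncoated column, then, and you charge the sensitizer for a background its own column lacks. You understate the kill.

Instead, take matched triplicates and calculate each log reduction, log10(initial / final). Find the lit-minus-wrapped difference for coated beads. From it, subtract the lit-minus-wrapped difference for uncoated beads, which represents light or heat damage. We are assuming independent losses. Here the wrapped coated loss is negligible, so if the uncoated runs agree, essentially the entire reduction is photosensitized. Report the uncoated loss on its own line.

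This behaviour rests on limited evidence from liquid counts, so wrap a coated column every time. To exclude attachment caused by light, recover the cells from the beads, plate them, and compare total survivors.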